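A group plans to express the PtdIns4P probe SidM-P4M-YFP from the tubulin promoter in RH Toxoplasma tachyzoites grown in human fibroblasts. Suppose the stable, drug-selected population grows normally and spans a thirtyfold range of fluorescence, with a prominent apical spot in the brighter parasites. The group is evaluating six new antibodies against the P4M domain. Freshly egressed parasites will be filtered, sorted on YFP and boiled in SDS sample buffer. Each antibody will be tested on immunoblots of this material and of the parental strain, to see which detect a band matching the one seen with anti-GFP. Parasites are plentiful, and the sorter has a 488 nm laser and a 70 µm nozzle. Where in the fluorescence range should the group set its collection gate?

The sorted parasites will be boiled in SDS and used to ask whether six antibodies recognise the P4M fusion on a blot. What matters is therefore how much fusion protein reaches each lane. Across a thirtyfold fluorescence range, brighter parasites should supply considerably more antigen per cell, giving a modest antibody a fairer chance.

The apical spot could reflect a real PtdIns4P pool, or excess probe accumulating somewhere or disturbing the lipid. That would argue for caution in a localisation experiment. After denaturation, however, the protein's former position has no bearing on its linear epitopes. Normal growth also gives little reason to suspect that the bright parasites are badly damaged.

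High expression might produce breakdown products or free YFP, but anti-GFP will show where the full-length fusion runs, and its predicted size is known. Cross-reaction with parasite proteins or residual fibroblast material should appear in the parental lane too. Abundant antigen could flatter a weak antibody, but the question is whether each detects the band at all, and an overly strong signal only calls for a shorter exposure.

The hardware raises no particular difficulty. The 488 nm laser excites YFP adequately, and tachyzoites are only a few micrometres long, so they should pass easily through a 70 µm nozzle. The brightest events may include clumps, although filtration and ordinary singlet gating will remove most of those. A very narrow gate would mainly cost sorting time, since several blots will require millions of parasites even when the starting supply is generous.

I would set the gate on the bright end, collecting roughly the top fifth of YFP-positive single parasites, including those with the apical spot. Before dividing the lysate among the six antibodies, I would run one aliquot with anti-GFP beside an equal number of parental parasites to confirm a clear full-length band at that loading. I am very confident that this gate suits the comparison the group wants to make.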